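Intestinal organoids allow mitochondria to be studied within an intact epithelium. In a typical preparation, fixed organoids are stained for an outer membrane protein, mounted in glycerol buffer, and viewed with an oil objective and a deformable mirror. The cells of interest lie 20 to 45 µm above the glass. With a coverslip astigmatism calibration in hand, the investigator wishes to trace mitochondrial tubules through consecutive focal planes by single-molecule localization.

Determine first how much the astigmatism must increase at each depth to preserve the coverslip calibration. To do so, model the point spread function from the numerical aperture, depth, and sample and oil indices. Refocus the model and cancel the modes the mirror corrects, leaving all higher orders in place. Fit simulated spots over a range of astigmatism amplitudes, and tabulate the amplitude that best restores the reference curve of width difference against z.

This calculation is necessary because even a nearly matched mountant leaves higher-order spherical aberration after correction. Under a constant setting, deep spots become too round, and tubules break into flattened segments. Changing the calibration afterwards cannot replace axial information that was never recorded.

During acquisition, measure depth, pre-correct spherical aberration, optimize on blinking molecules, and add the tabulated amplitude. Record overlapping planes, assign z, correct drift and focal shift, and merge.

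Performance in organoids should be verified by checking that tubules coincide in the overlaps. Beyond roughly 50 µm, background fluorescence may limit correction and detection regardless of amplitude.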